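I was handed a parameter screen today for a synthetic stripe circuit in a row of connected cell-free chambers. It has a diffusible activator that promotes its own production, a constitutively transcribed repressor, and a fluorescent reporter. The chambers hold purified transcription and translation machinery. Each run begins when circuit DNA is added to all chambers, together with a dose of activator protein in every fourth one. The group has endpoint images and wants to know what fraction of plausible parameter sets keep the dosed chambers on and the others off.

The first thing anyone would try is to seed the activator and start the other circuit products at zero. Is there a reason to do otherwise?

That start misleads when the real system already contains some regulators. Fly embryos express ci and ptc before en, so zeroing them invents a period without repression, and cells can fall into the wrong stable state. There I would solve the early subnetwork's steady state for each parameter set and start from it.

Here, though, the DNA goes into purified machinery at the same moment as the activator. Nothing could have made repressor beforehand. Its delay really happens in the chambers, and a parameter set that loses the stripe during that delay should count as a failure. Preloading repressor would simulate a different experiment. I will use the ordinary start.

1. I will agree on sampling ranges with the group and draw the sets, sampling logarithmically where a constant spans orders of magnitude.
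2. I will set DNA and machinery to the amounts actually loaded, with time zero at DNA addition.
3. I will set activator protein to the dosed concentration in every fourth chamber and to zero elsewhere. All circuit transcripts, the repressor and the reporter will start at zero.
4. I will fix the on and off thresholds from the images before looking at any simulations.
5. I will integrate each set up to the imaging time, including diffusion between chambers, and rerun any solver failures so that they are not mistaken for lost patterns.
6. I will count a success when every dosed chamber is on and every other chamber is off.
7. I will report the successful fraction with a binomial confidence interval, along with the ranges, thresholds and initial values.

One screen from that start answers their question.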